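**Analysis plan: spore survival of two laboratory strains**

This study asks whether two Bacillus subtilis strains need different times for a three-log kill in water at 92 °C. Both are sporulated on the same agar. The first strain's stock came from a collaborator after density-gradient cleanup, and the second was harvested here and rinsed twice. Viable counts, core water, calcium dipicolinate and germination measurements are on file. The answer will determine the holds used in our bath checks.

The customary analysis would fit a D-value to each stock and attribute any difference to strain, but here strain is confounded with cleanup. Rinsed spores tolerate wet heat better than purified spores, particularly after growth on agar, even when the properties on file agree.

We will therefore prepare at least two fresh harvests per strain and divide each into twice-rinsed and gradient-purified fractions. Spore concentration, cold storage and preheating will be equal throughout. Microscopy and supernatant protein will document purity.

The endpoint will be the time at which the log10 surviving fraction reaches −3. We will substitute 3D, where D = −1/slope, only for curves linear over that interval.

Strains will be compared only within a purity level, with harvest as the replicate. The purity effect will be estimated within harvests, because existing evidence is limited and supplies no general adjustment.

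Bath holds will follow the slowest preparation actually used, with allowances for warming and batch variation. That preparation will also serve for verification at the coldest position.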